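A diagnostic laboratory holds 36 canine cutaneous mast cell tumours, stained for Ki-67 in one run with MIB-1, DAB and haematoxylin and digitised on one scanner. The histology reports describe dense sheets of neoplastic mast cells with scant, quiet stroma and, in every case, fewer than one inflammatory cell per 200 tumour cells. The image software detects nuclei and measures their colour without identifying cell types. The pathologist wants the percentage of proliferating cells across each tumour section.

Most people would first set one threshold for brown and report the percentage of nuclei that pass it. For these sections, that is the right choice.

It becomes unsafe in inflamed tumours. Eosinophils and neutrophils often take on weak, nonspecific DAB staining, and reactive stromal cells also label. When these cells score positive more often than the slowly proliferating tumour cells, the percentage rises. Positive nuclei per mm² is inflated too. One would then grade nuclei by intensity and report strongly positive nuclei per mm², which appears to reduce the bias, although it is not proven to be tumour-specific.

Here, inflammatory cells number under one per 200 tumour cells and there is little stroma. Even if every leukocyte stained, the index would rise by less than half a percentage point. Keeping only dark nuclei would discard paler, proliferating tumour cells for almost no gain. Proceed as usual.

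1. Outline each whole tumour, leaving out any ulceration, adnexa and large vessels.
2. Detect the nuclei, and check that touching nuclei are separated properly.
3. Measure mean DAB at the centre of each nucleus to limit edge and background signal.
4. Set a single positivity threshold. On a scale from 0 (darkest) to 255, start by accepting values of 170 or below, then adjust against visibly labelled and unlabelled nuclei, since programs differ.
5. Apply that threshold to the batch and calculate the index as 100 × positive nuclei / all nuclei.
6. Inspect the overlays and compare several fields with manual counts.

Report the result as a whole-section Ki-67 percentage. Cutoffs established for manual hotspot counts do not apply to it.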